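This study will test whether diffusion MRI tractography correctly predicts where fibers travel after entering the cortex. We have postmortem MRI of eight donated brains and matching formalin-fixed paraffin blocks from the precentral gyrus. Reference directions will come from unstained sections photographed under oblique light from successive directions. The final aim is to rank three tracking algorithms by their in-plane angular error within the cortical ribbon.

Reference sections will be scanned before dewaxing. Xylene would spare white matter orientations but leave us ranking algorithms against cortical noise, which staining only partly remedies.

We will fix exposure on the waxed tissue, illuminate at about 45° through a full circle in 10° steps, and divide by matching blurred, normalized diffuser images. Opposite peaks give the reference direction, (φ₁ + φ₂)/2, modulo 180°.

Because paraffin's advantage is only lightly documented, cortical directions must recur in adjacent sections before any algorithm is scored. They may include structures other than axons.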